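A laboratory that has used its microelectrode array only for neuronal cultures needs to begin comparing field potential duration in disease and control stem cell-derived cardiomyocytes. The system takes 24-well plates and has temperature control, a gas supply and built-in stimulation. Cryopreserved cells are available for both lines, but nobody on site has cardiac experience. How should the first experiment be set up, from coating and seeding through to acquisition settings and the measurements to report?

Start with one plate, with 12 interspersed wells per line. Coat the electrodes with 8 µL of 50 µg/mL fibronectin for an hour at 37 °C, without letting it dry. Replace with about 50,000 viable cells in 8 µL, and add medium gently after an hour. Feed every two days, and record at days 7 to 14, once beating is synchronous.

Use cardiac settings (about 0.1 Hz to 2 kHz, sampling at 10 kHz or more), because neuronal filters remove the repolarisation wave. At least four hours after feeding, equilibrate for 20 minutes at 37 °C in 5% CO2. Record five minutes unpaced, then pace both lines at one rate just above the faster line's, ideally 1 Hz or below. Faster pacing can shrink the difference and selectively lose capture in wells with long field potentials.

Report paced, raw and Fridericia-corrected field potential duration, beat period, spike amplitude and irregular beats per well, plus the fraction of wells captured per line. Confirm prolongation with 10 nM E-4031, then repeat across three differentiations.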